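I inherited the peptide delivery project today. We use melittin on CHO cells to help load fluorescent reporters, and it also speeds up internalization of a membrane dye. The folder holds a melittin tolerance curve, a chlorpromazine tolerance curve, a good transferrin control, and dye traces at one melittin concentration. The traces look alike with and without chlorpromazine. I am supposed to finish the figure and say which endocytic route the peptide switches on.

My first impulse is to write "clathrin-independent", but neither tolerance curve tells me what happened in the wells that received both compounds. Melittin makes pores, and chlorpromazine inserts into membranes. If they injure cells jointly, leaking dye or membrane repair might replace whatever signal the drug removed. The evidence for such masking is thin and concerns pneumolysin in glia, so I need to look for it here.

I will set up the present melittin concentration and three successive halvings, each with vehicle, drug, peptide and both. The essential new measurement is the propidium iodide-positive fraction in every well during dye uptake. I need a concentration that still stimulates uptake, with staining below about 5% and no increase from the drug. Failing that, I need another inhibitor.

I will scale traces to their starting values, divide each by its melittin-free counterpart, and compare areas within each run. If inhibition disappears only where staining climbs, those concentrations cannot tell me the route. If the combination adds no damage, the negative result stands. Either way, I will follow up with dynasore and potassium depletion under the same damage checks.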